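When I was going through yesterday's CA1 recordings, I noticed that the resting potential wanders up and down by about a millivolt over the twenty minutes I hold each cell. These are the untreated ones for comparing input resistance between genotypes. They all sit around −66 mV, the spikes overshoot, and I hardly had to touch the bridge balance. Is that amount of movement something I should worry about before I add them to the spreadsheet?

No, go ahead and add them. A millivolt of wandering over twenty minutes is normal for a healthy CA1 neuron, and reflects background synaptic input, channel activity and small changes in temperature or electrode offset. A resting potential around −66 mV, overshooting spikes and a steady bridge all indicate good recordings. A failing cell would typically depolarise progressively by 5 mV or more, with shrinking spikes.

That much movement will have very little effect on input resistance. For the genotype comparison, it matters more that you treat every cell the same way:

1. Measure each response against the baseline just before its step, which cancels slow drift. The slope across several small steps, within about 10 mV of rest, works well.
2. Use either the peak or the steady-state voltage throughout, because the sag in CA1 cells makes them differ.
3. Take the measurement at a similar time after break-in, such as five minutes, since dialysis can gradually change it.
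4. Enter the resting potential and mouse ID beside each value, so that you can spot a voltage difference between genotypes and account for cells from the same animal in the statistics.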